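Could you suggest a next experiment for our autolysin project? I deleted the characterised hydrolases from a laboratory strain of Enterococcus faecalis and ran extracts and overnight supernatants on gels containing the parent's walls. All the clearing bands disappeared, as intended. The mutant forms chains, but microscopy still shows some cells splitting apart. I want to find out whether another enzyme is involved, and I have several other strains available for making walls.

Stay with your own background, but make the substrate easier to dissolve. A band appears only when material leaves the gel, and a tightly cross-linked wall probably stays put after a few cuts. Walls from your other strains could be even less susceptible.

1. Obtain the Δ*ponA* Δ*pbpF* Δ*pbpZ* derivative, which lacks class A penicillin-binding proteins and has fewer cross-links. This is the key change.
2. Harvest it near OD600 0.3, wash and autoclave.
3. Strip half with trichloroacetic acid and rewash. Keep both halves, because polymer removal can abolish or improve digestion.
4. Cast each separately at 0.2% weight/volume, alongside matching parental-cell gels.
5. Run your samples, then renature for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton.
6. Stain with 1% methylene blue in 0.01% potassium hydroxide.

Assign any new band through mass spectrometry, deletion, complementation and a purified-enzyme assay. The approach rests on a single enzyme, so your parental controls matter, and proteins that refold badly may remain hidden.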